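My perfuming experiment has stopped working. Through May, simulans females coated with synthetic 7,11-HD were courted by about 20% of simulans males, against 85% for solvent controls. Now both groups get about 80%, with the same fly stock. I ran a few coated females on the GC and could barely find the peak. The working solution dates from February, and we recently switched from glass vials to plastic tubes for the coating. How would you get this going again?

The GC result says the pheromone isn't reaching the females, and I'd blame the plastic first, because it can retain hydrocarbons. The February solution comes second, since dienes oxidise with time and repeated opening. I'd replace both now.

1. Make fresh solution in hexane and run it beside the old one at the same nominal concentration. A weak old peak means the solution has deteriorated, while matching peaks implicate the tubes. If both are weak, check the GC with an alkane standard before ordering new compound.
2. Return to clean glass vials at your May dose. Evaporate the solvent under gentle nitrogen, rolling the vial to coat the walls, and use it promptly once dry.
3. Add the same number of females as before, vortex gently for three 20-second bouts, and allow about 30 minutes for recovery. Treat solvent controls identically.
4. Extract a few females with an internal standard before testing behaviour. Aim for a few hundred nanograms each, roughly the level on a melanogaster female, and raise the dose if they fall short.

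If you need a stopgap, crowd simulans females with melanogaster females for a day or two to transfer the natural blend, marking the donors by wing clipping. Store future aliquots at -20°C in glass with PTFE-lined caps.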